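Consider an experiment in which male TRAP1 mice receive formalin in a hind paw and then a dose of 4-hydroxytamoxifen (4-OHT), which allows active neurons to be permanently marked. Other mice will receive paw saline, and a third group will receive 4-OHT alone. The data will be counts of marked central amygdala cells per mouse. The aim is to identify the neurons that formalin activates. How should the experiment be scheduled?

A neuron can be marked when its Fos-driven CreER coincides with 4-OHT. Let B, S(t) and F(t) be the mean counts for 4-OHT alone, saline and formalin, where t is the delay before dosing. Then:

F(t) = B + [S(t) − B] + [F(t) − S(t)]

The three terms are the baseline, the labeling added by a control injection, and formalin's excess over that control.

Dosing to match peak Fos aims at a large total, regardless of which term supplies it. Subtraction can correct a mean count, but it cannot tell you which marked cells would have responded to any injection. The delay must therefore bring S(t) − B close to zero while keeping F(t) − S(t) clearly positive.

At two hours, the first condition fails, because saline alone raises labeling. One hour probably fails too. At five hours, saline is near baseline and formalin remains well above it, likely because the amygdala stays active as sensitization develops.

Both conditions thus hold at five hours. For paw injections at 9:00, give 4-OHT to all groups at 14:00.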